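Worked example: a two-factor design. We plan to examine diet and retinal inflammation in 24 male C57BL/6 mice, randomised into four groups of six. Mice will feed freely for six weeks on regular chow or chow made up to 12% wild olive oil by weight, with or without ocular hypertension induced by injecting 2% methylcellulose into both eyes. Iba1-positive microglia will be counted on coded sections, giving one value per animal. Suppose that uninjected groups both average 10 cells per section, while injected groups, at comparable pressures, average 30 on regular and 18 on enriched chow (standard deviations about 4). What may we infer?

A two-factor design tests whether the response to one treatment depends on the other, so we compare differences. Injection adds 20 cells per section on regular chow but only 8 on enriched chow. The interaction is therefore 12 cells, with a standard error of about 4 × √(4/6) = 3.3 and a 95% confidence interval of roughly 5 to 19 (p ≈ 0.002).

Might the oil change how much the mice eat or weigh? It raises energy density by roughly a fifth, which mice partly offset by eating less. However, the uninjected groups show no shift in baseline counts, and the injected groups faced comparable pressures, so neither explains the smaller response. Any change in intake would be part of the effect of the randomly assigned diet, which is what we are comparing.

We may infer that the enriched diet reduces the microglial increase accompanying induced ocular hypertension by about 60%, without detectably altering resting numbers, and that it does so by some means other than lowering pressure.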